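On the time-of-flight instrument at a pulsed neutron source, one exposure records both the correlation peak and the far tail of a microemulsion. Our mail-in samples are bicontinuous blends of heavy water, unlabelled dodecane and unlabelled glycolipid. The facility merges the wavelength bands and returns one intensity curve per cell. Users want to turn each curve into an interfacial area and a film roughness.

1. Take the period d and correlation length ξ from a separate Teubner–Strey peak fit, which depends little on the tail.

2. Constrain the background independently, since a free background can conceal excess intensity. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²).

3. Check that q⁴exp(q²t²)I levels off beyond the peak. A wide q range does not guarantee a Porod region. Bulky sugar headgroups probably add scattering that depresses the roughness t and inflates S/V on any instrument. A shoulder that outlasts reasonable background and t adjustments invalidates the model, so do not trim it away.

4. Evaluate S/V = πφ(1−φ)K/Q, treating Q = ∫q²I dq consistently, with φ = oil/(oil + water) by volume.

5. Compare (d/2)(S/V)/[φ(1−φ)] with the bicontinuous expectation of 6–7. Higher values suggest an overestimate. Checking against absolute intensity cannot exclude this, as it reuses K.

6. Quote S/V and t as apparent if there is a plateau. If there is none, give d and ξ, withhold t, and omit or flag S/V. The headgroup explanation remains untested, and contrast variation is the way to examine it.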